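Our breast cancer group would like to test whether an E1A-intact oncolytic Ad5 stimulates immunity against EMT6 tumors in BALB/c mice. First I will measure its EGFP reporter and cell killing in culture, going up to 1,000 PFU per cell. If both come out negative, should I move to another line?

Not on that evidence. B16 melanoma fails both tests with the ZD55 backbone, yet expresses viral E1A and forms subcutaneous tumors that respond strongly to injection. Whether EMT6 does likewise with your virus needs testing, so I suggest a small efficacy pilot, though its advantage over other screens is untested.

When tumors reach about 80 mm³ in immunocompetent mice, inject them with 7.5 × 10^8 PFU in 50 μL daily for five days, alongside vehicle controls. Keep EMT6 if treatment clearly restrains growth, whatever the plates show.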